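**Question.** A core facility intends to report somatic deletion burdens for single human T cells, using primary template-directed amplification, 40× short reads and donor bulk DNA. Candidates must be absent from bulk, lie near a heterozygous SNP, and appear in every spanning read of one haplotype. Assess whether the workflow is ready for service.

**Model answer.** The last condition eliminates candidates outright for a single blemish. Inflexible screens remove imperfect true signals while leaving output that looks healthy, much as an intensity floor in mass spectrometry keeps a compound's main ion but loses its weaker relatives.

Here, mismapping or mis-clipping can make a deletion read appear intact. With multiple displacement amplification, perfect linkage sacrifices about 30% of real deletions. This chemistry differs but still relies on alignment, so burdens may well be understated.

The facility should first score known germline heterozygous deletions, permitting zero and then one reference-like read on the deletion haplotype. If one improves recovery, adopt it, with no deletion reads permitted on the other haplotype. Then fit the decay of candidate rate with read support, and set each cell's threshold to keep estimated false calls under 10%.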